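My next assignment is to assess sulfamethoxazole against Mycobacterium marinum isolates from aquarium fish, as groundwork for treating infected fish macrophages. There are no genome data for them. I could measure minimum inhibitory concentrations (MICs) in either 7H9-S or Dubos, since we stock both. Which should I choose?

Neither broth supplies vitamin B12, and that may matter more than their differences. In M. tuberculosis with a faulty MetH methionine synthase, B12 greatly increases sensitivity to this drug, and broth without it can miss intracellular activity. For my fish isolates, that is only a risk. I can't even assume the direction, since B12 restores resistance in MetH-intact M. smegmatis that cannot make the vitamin.

With MetH status unknown, an extra plate is worthwhile. I'll compare no supplement, 0.3 mM B12, and B12 with 1 mM methionine, the last to see how much of any change is reversed. That B12 dose is the one used in 7H9-S for tuberculosis, though it isn't known to match intracellular exposure.

I also need an M. marinum strain with intact MetH, or unusual isolates could flatter the drug. I'll keep our normal incubation conditions for this species and score only series whose drug-free wells grow.

A drop of fourfold or more means reporting both MICs and sequencing metH, and I'll check a shift either way in macrophages. I'll choose 7H9-S, run the comparison once, and keep it plain if nothing moves.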